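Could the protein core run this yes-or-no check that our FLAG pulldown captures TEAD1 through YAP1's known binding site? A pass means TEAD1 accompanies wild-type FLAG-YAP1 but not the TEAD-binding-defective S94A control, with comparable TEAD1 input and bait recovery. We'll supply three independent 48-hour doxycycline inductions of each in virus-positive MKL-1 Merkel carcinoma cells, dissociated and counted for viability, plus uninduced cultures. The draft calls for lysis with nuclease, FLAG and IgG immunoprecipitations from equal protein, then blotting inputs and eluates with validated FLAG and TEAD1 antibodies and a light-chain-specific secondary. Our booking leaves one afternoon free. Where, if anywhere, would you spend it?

TEAD1 runs at roughly 50 kDa, close to antibody heavy chain, so a band at that position in an eluate could be misleading. The light-chain-specific secondary deals with this, and residual antibody signal would also appear in the uninduced and S94A pulldowns. TEAD1 sticking to beads or to the FLAG antibody would show in the IgG or uninduced lanes. Nuclease reduces bridging through DNA, and indiscriminate capture would not be expected to disappear with a single substitution at the TEAD-binding surface.

A wild-type band with a blank mutant lane could still arise for another reason. Virus-positive Merkel carcinoma cells generally express little YAP1, and two days of the active protein could change their growth, survival or TEAD1 abundance in ways that S94A does not. The mutant might also be expressed or recovered less well. But viability is counted, protein is equalized, and a pass already requires comparable TEAD1 input and bait recovery, so such differences would not be mistaken for success. Three independent inductions guard against a single odd preparation. The experiment would not prove direct contact on its own, but it only needs to confirm dependence on an established site.

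If TEAD1 appeared in neither eluate, the planned blots would narrow down the cause. Missing FLAG in the input would point to induction, missing TEAD1 to low abundance or detection, and missing bait in the eluate to capture. With all three present, the pulldown would have failed to retain detectable complex, which is a legitimate no. Competition from endogenous YAP1 is unlikely in these cells. If TEAD1 appeared with both baits, the negative controls would separate background from binding that survives the mutation, and either would correctly fail the test.

A reciprocal pulldown, a reporter assay or an induction time course would answer questions beyond this check, and each likely outcome can already be read from the lanes you have. I would spend the afternoon on none of them. Send the core the draft as written and release the spare time.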